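An immunologist would naturally take fading antibody staining to mean less protein. Yet cultured T cells can lose surface staining for the receptor TIM-3 while its total rises, because much of it sits inside, beyond the antibody's reach.

A protein chemist might similarly expect peroxide to join any two adjacent cysteines. Buried pairs can stay mostly unbonded for days, probably because the fold excludes the oxidant. Each readout depends on exposure as well as on what is present.

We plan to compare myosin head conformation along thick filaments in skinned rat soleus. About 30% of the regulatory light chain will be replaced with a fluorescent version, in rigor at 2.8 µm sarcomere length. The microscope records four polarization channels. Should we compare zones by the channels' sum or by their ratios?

This probe also arrives from outside, and sheltered targets tend to receive less. The light chain is our antibody or peroxide, and the overlap lattice is our membrane or fold, although it would only slow entry. Summed brightness could thus make a well-labeled center seem structurally distinct.

Use the ratios. In rabbit psoas, rigor exchange can favor the central P-zone outside overlap, apparently because access matters more than loosening by cross-bridge strain. Findings vary between labs, and in soleus this remains a suspicion to test.

1. Record sarcomere length during exchange. Halve it and subtract thin-filament length to find how far from the M-line overlap begins.
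2. Measure optical blur, and include it when comparing uniform and zone-specific fits of label density.
3. Calculate the intensity-normalized order parameter, P2, from the four channels.
4. Fit zonal P2 under both density models, and check that they agree.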